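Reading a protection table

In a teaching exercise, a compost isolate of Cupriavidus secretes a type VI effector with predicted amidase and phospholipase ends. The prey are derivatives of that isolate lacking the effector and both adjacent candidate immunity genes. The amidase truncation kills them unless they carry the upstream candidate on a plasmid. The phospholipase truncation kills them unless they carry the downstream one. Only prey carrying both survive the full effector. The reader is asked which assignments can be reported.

Report the upstream gene as immunity to the amidase end and the downstream gene as immunity to the phospholipase end. Support each assignment with replicate log-transformed counts and empty-vector controls.

Competition against kin misleads when the producer's species tolerates a delivered domain even without immunity, leaving its partner gene nothing to rescue. That possibility calls for a susceptible second species and an attacker cleared of its other antibacterial effectors. In this exercise, each end kills kin and is blocked by exactly one gene. Both pairs are resolved, so mapping needs no further prey.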